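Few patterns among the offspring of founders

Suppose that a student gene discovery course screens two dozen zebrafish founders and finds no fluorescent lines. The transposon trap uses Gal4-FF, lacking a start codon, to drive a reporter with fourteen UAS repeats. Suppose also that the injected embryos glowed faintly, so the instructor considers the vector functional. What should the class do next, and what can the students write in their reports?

Suspect the activator first. In Tol2 traps of this kind, Gal4-FF yields a third as many lines as Gal4-VP16 at best, so small screens can fail despite some embryo fluorescence.

Students can safely write, "We recovered no lines, probably because reporter activation was too weak." Claiming that no genes were trapped, or that the fusions were unstable, would go too far.

Sequence the vector and compare both activators in injected embryos before raising more fish. Bright Gal4-VP16 lines can develop into normal-looking larvae, so make Gal4-VP16 the default for the next round.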